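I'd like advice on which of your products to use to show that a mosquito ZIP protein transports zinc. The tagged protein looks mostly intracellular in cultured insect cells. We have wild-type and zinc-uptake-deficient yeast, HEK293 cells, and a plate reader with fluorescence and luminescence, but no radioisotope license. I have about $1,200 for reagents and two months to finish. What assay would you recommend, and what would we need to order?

I'd start with galactose-induced expression in your mutant yeast, since uptake assays can miss an intracellular ZIP. I don't sell products, but you'll need pYES2, a ZRT1 promoter-luciferase reporter, luciferin, p-nitrophenyl phosphate, TPEN and zinc sulfate.

Compared with empty vector, ER/Golgi zinc release should lower both luciferase (more cytosolic zinc) and alkaline phosphatase activity (less secretory zinc). It may also slow growth. If so, try 20 µM TPEN, which chelates zinc inside cells, using less if vector struggles. Improved growth is consistent with transport into the cytosol, though all these readouts are indirect. Check localization early, and if protein reaches the surface, test rescue on 0.1 to 1 mM EDTA.

The alternative is FluoZin-3 AM (Thermo Fisher) in HEK293 cells, though intracellular retention makes a negative result uninformative. Dye, Pluronic F-127, pyrithione, transfection reagent and coated black 96-well plates would take roughly $900 to $1,200, plus a mammalian expression construct. Two days after transfection, load with 2 µM dye for 30 minutes, wash, and rest for 30 minutes. Read at 494/516 nm while adding 1 to 50 µM zinc in phosphate-free, serum-free HEPES saline. Compare with empty vector and human ZIP4, using TPEN and zinc pyrithione for minimum and maximum signals.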